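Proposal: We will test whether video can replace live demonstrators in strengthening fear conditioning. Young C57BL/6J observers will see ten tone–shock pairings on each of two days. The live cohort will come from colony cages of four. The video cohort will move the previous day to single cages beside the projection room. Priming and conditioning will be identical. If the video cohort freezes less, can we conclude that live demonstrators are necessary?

Review: The cohorts share a final test but spend the preceding days differently. Living subjects retain the effects of how they were kept, and matching the test does not remove them. Melanoma cells from a crowded dish, for example, form poorer tumours than an equal dose from a sparse one, probably because they have matured into a slower-growing state.

Your equivalent of the dish is the cage, although here it is solitude that does the damage. It pushes in the same direction as an ineffective video, so you could reject a replacement that works. The conclusion would not follow.

C57BL/6J observers kept alone from 24 hours before observation show weaker fear acquisition afterwards. The evidence is narrow and the mechanism unknown, but the confound is easily removed. House both cohorts in the same room in established groups of about four, return each mouse to its own group between sessions, and restrict the solitary wait before conditioning to about 15 minutes.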